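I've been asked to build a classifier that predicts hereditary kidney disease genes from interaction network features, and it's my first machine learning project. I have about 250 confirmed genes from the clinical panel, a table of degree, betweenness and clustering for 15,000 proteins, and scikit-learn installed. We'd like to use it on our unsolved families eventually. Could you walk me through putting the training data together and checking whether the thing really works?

Label your 250 genes positive and the rest as provisional negatives, after matching identifiers and setting aside suspected kidney genes. Log-transform degree and betweenness, then use a pipeline of StandardScaler and LogisticRegression with class_weight="balanced".

Run five-fold stratified cross-validation, keeping paralogues and complex members together with StratifiedGroupKFold. Report average precision (chance is about 0.017) and hits in the top 100, since accuracy is meaningless with so few positives.

The main trap is learning which genes are well studied, so your model must beat degree alone and publication count alone. It may also just recognize functions, such as ciliary transport, that have their own network patterns. Check whether held-out positives still outrank non-disease genes with the same mix of Gene Ontology processes.

Your three features say nothing about kidneys, so add kidney expression and network proximity to known genes, computed from training positives only within each fold.

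Finally, test on recently discovered genes withheld from training. In your families, use scores to rank genes with plausible variants, never to exclude them.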